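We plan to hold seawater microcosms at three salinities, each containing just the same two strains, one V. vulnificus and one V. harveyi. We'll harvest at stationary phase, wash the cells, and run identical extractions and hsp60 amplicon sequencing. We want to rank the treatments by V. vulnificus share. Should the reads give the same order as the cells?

You are reading proportions from templates amplified together, and a reaction that favours one template exaggerates its share. In reptile blood surveys, primers meant for the parasite Hepatozoon can favour a relative so strongly that a double infection looks single. With hsp60, V. vulnificus, like V. cholerae, tends to be overrepresented, perhaps partly because both chromosomes carry the gene. Your percentages will probably run high.

To scramble a ranking, however, the advantage or the competitors must differ between samples. You have the same two strains, in the same growth phase, under one protocol. A common advantage multiplies every ratio between them by the same factor. If it were threefold, cell shares of 10%, 25% and 50% would read as 25%, 50% and 75%.

Expect the same order, within sampling error. Compare your replicates as usual, and rank the treatments directly by read share.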